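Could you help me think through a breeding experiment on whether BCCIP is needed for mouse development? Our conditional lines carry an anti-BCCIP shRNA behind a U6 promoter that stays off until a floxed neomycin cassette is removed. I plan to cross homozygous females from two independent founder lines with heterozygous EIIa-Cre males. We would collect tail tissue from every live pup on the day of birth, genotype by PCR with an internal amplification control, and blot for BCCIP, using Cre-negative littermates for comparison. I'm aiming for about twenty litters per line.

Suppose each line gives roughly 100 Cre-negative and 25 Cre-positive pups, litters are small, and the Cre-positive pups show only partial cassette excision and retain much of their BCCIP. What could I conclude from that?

Every pup inherits the shRNA transgene and half should inherit Cre, so 100 Cre-negative pups predict about 100 Cre-positive ones. Finding 25 means roughly three quarters are missing, far beyond chance. The internal control guards against failed PCRs being scored as Cre-negative, and the small litters point to real losses.

Could the BCCIP retained by survivors mean that knockdown isn't responsible? EIIa-Cre acts in the early embryo and often gives mosaic excision. If extensive knockdown is lethal, the pups reaching birth should be those with incomplete excision and plenty of protein, just as you describe. Cre alone is an unlikely cause because EIIa-Cre carriers are normally viable, and agreement between two founders argues against an insertion-site effect. A second hairpin or an shRNA-resistant rescue would formally establish specificity.

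You could conclude that activating the knockdown kills most carriers before or around birth, with mosaic animals escaping. That is good evidence that BCCIP is needed for mouse development, and timed matings would tell you at which stage.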